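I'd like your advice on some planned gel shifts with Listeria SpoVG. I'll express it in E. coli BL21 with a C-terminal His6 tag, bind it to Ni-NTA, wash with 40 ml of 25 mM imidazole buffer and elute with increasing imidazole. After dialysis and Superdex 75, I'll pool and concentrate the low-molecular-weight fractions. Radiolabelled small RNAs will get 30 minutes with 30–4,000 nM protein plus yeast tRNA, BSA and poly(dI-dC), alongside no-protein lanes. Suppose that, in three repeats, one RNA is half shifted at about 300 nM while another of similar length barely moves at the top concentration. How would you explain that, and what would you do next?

Let's first ask which protein could be carrying the shifted RNA. E. coli Hfq deserves a thought, because it sticks to nickel resin without a tag and binds some small RNAs far better than others. If its affinity were a few nanomolar under these conditions, we would need roughly one Hfq hexamer per hundred SpoVG monomers to get half shifting at 300 nM. That is several percent by mass, although a tighter interaction would need less.

Now we follow Hfq through the purification. The imidazole wash may leave some behind, but it travels as a stable hexamer of about 67 kDa, larger still with RNA attached. SpoVG is roughly 12 kDa, or 25 kDa as a dimer. Superdex 75 puts Hfq near the front, and we are keeping the later fractions. Any trace that tails into our pool must also bind the probe despite competing tRNA. Hfq is therefore an unlikely explanation, provided we avoid the early shoulder.

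Could we just be seeing a basic protein sticking to phosphate backbones? That should affect two RNAs of similar length fairly equally, and the competitors should suppress it. Here one is half shifted at 300 nM while the other barely responds at 4,000 nM, a difference well over tenfold that general stickiness explains poorly.

The likeliest explanation is that SpoVG binds the first RNA selectively, recognising its sequence or fold. We would report 300 nM as an apparent affinity, since it depends on the competitors and the active protein fraction. Next, we would compete the shift with unlabelled versions of both RNAs, expecting the first to compete much better, then map the site by truncation or footprinting and mutate it. A folded SpoVG mutant with altered basic surface residues would help locate the protein's binding face, and co-immunoprecipitation from Listeria would test whether the interaction occurs in cells.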